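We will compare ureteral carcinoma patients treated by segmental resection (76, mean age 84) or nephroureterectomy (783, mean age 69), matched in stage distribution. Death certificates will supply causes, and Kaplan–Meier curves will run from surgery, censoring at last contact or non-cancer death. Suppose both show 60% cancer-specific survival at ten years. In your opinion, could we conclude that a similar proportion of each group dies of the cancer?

The difficulty lies in what censoring non-cancer deaths does. Kaplan–Meier treats those patients as though they could still die of cancer later, so your 40% describes a hypothetical population in which nobody dies of anything else. It overstates the actual proportion in both groups, and by more where other deaths are commoner.

Your fifteen-year age gap makes this substantial. Survival of 60% at ten years implies a cancer death rate of about 5% a year, if constant. Taking rough rates for other causes of 13% a year in the older group and 3% in the younger, about 24% and 35% respectively would actually die of the cancer within ten years. Early clustering of cancer deaths would narrow that gap without removing it. Death certificates may also be less accurate in the very old, but the discrepancy arises even with perfect certification.

So no, you could not conclude that. The curves suggest similar cancer death rates among those still alive, but a smaller proportion of the segmental group probably dies of the cancer, because more die of something else first. Report Aalen–Johansen cumulative incidence for both kinds of death, with Gray's test, and do not read the lower cancer incidence as a benefit of the operation.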